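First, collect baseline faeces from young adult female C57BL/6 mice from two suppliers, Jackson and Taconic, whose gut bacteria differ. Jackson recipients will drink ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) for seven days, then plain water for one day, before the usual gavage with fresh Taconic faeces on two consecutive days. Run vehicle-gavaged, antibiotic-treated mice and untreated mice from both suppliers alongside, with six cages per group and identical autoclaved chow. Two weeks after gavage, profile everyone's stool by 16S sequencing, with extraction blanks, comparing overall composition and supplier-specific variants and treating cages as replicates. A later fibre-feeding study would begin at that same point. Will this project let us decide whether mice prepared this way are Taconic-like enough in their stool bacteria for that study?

One day on plain water is a short washout. Oral vancomycin and neomycin are poorly absorbed, so some may remain in the gut at the first gavage and hinder sensitive donor bacteria. The second dose comes after further clearance, though, and your question is whether this particular preparation works. If carryover leaves Taconic organisms missing, the stool profiles will show that, giving you a valid negative answer.

Your recipients will also have had antibiotics and gavage, which the Taconic reference mice will not. A shift away from the Jackson profile could therefore reflect antibiotic damage and regrowth alone. The vehicle group shows what that looks like, while the baseline samples and supplier-specific variants help separate donor organisms from returning residents. Untreated Taconic mice then show how much of the gap remains.

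The reference itself could move as the animals adjust to your facility and food. Because both suppliers' mice run alongside on identical chow, you will be comparing against Taconic mice that have made the same adjustment. Cage mates share bacteria by eating faeces, but counting cages as replicates handles that, and six per group gives a reasonable view of ordinary variation among Taconic cages. Reagent contamination matters most if treated mice have little bacterial DNA, yet loads should have largely recovered by then, and you have extraction blanks.

Finally, stool 16S profiles cannot establish that the mucosal community or every strain's metabolism matches, and a two-week sample cannot establish lasting stability. Those would matter for a broader claim. You are asking about stool bacteria at the moment fibre feeding would start, and that is exactly the material and time you are sampling.

Yes, I am confident this project can support that decision. The transfer may prove close, partial or poor, and your groups let you tell those outcomes apart, both in overall composition and in the variants that distinguish the suppliers. Run it as you have described it.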